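Can a measurement move when the thing you care about hasn't? People gauge a DNA replication origin by counting new strands at one nearby site. But that site sits on the slope of a peak. Delete some intervening DNA, and you slide it uphill, so the origin looks stronger.

Or take fly wing tissue in which slow-growing cells compete with normal ones. The slow cells cover less ground in males, and nobody knows why. Dissect mostly males for one treatment, and competition seems fiercer. The mechanisms are unrelated, but both comparisons have swapped what they sample.

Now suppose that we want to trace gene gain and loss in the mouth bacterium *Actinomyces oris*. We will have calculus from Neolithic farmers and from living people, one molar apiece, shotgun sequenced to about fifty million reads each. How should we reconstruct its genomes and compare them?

The reads we call *A. oris* are a selection from a community. If related species contribute more in one era, we have changed our place on the peak, or our sex ratio, and their genes will be written into the wrong history. For *Actinomyces* this is a suspicion, and I can't give you its direction.

It does happen in *Tannerella*. Ancient calculus often carries *Candidatus* Tannerella abscondita, which maps to *T. forsythia* without having prtH or forsylisin, and so resembles a forerunner yet to acquire virulence.

You can sex larvae by eye, but these species need genomes. Assemble every sample de novo, add genomes from throughout the genus, cluster at 95% average nucleotide identity, and check against a tree. Choose references afterwards. A real historical change should survive comparison within a single cluster.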